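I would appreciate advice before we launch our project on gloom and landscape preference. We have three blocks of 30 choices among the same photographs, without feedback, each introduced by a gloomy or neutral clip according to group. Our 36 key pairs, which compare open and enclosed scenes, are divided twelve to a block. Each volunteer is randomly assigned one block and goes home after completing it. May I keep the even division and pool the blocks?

Yes, keep the division and pool them. Spreading key trials becomes costly when the same person works through successive blocks, because the effect on choices can fade even though new clips keep shifting mood ratings. Your volunteers each see one clip and complete one block, so every key pair already follows a first induction. Your blocks are simply alternative item lists. Balance the mood groups across them, then estimate the overall group difference with a mixed-effects logistic regression that accounts for volunteer and photograph pair.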